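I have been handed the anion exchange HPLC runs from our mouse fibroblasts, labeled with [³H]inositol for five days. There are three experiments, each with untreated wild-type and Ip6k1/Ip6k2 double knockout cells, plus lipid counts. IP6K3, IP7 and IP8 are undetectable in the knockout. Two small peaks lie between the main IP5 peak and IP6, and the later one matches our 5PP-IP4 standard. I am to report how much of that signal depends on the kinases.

The knockout has no detectable IP6K3, IP7 or IP8, so counts left at the 5PP-IP4 position need not mean surviving kinase activity. Another species appears to co-elute there. Calling the whole peak 5PP-IP4 would overestimate it, but I should not dismiss it either, since it can be largely IP6K-dependent even in resting cells.

My integration windows matter most. The earlier small peak should be I(2,3,4,5,6)P5 or its inseparable enantiomer I(1,2,4,5,6)P5, which I will confirm with a standard. It can rise after IP6K loss, so a shared window would hide its neighbor's fall.

I will integrate them separately and divide each by its sample's lipid counts. For the later peak, I will calculate R, knockout over wild type, within each experiment. The IP6K-dependent share is 1 − R, and I will report the remnant as unidentified. If that species rises in the knockout, my estimate will be too low.

I expect a strong but incomplete fall. That expectation rests on one human line and one separation method, so our fibroblasts need their own R.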